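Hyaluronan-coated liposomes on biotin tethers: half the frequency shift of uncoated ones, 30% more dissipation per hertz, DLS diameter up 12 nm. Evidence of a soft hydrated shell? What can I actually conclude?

Your results are consistent with a soft hydrated shell, but they don't establish one. You can conclude that the coated preparation has a larger hydrodynamic diameter and forms a layer that dissipates more per unit frequency shift under these conditions. If reproducible, the extra 12 nm suggests a coat about 6 nm thick.

Three other explanations need checking, in this order:

1. Coverage may simply be lower, since hyaluronan can mask binding sites or repel neighbouring liposomes. For particles held roughly 10 nm or more above the sensor, |Δf| tracks coverage, but ΔD grows roughly as coverage^0.85 because the flows around neighbours interact. Half the binding would therefore raise the ratio by about 10%, only part of your 30%. The ratio keeps climbing at low coverage, so extrapolating to zero won't remove this bias. Instead, plot log ΔD against log |Δf| for your existing runs, zeroed just before binding and omitting the noisy first few hertz. If both slopes are near 0.85, fit ΔD = a|Δf|^0.85 and compare a. Otherwise, compare ΔD at equal Δf. Matching values point to coverage, while a higher value for coated liposomes indicates a difference beyond it.

2. Size or attachment may differ. Larger particles, and those held by fewer or longer tethers, tend to give higher ratios without being softer. Compare against uncoated liposomes of matching diameter, and vary the biotin content to see how much anchoring matters.

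3. A few aggregates could raise both the DLS diameter and the ratio. Check for increased polydispersity or a tail of large particles, preferably by nanoparticle tracking too.

For the next experiment, split one liposome batch into coated and mock-treated portions, remove free hyaluronan, and run both in the same buffer on identical surfaces. Use three independent preparations to see whether the remaining difference exceeds your normal scatter.

The most direct test is to add hyaluronidase to already tethered liposomes, with uncoated ones as the control. A fall in dissipation only for the coated sample, together with a return towards the original DLS diameter in solution, would tie the effect to hyaluronan. Compare readings after rinsing, and use a fluorescent lipid to confirm that liposomes haven't detached.

For now, I'd write that "coating increased the hydrodynamic diameter and acoustic ratio, consistent with a hydrated hyaluronan layer, although differences in coverage may contribute."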